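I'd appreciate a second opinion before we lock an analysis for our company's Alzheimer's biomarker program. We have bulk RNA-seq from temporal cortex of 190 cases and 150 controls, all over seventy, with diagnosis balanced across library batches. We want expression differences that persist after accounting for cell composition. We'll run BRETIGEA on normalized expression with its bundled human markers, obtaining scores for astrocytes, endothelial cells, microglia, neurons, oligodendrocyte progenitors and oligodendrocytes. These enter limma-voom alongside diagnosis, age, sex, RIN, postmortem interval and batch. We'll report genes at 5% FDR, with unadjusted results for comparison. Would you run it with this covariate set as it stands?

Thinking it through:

The design looks conventional, and most analysts would accept it. Neuronal loss and gliosis distort bulk expression, so composition scores belong in the model. Are there too many covariates? Not for 340 samples. Is batch a threat? Diagnosis is balanced across it. Correlation between diagnosis and the neuronal score will cost power, but that comes with the question being asked.

How could the adjustment make things worse? BRETIGEA summarizes each marker set by its leading axis of variation. It returns a score whether or not that axis reflects cell abundance. So I need each set to be driven by its own cell type.

Is that believable for all six? Neurons, astrocytes and oligodendrocytes contribute plenty of RNA. Microglia and endothelial cells contribute less, but they have very distinctive markers. Oligodendrocyte progenitors have neither advantage. They persist after seventy, but they supply a small share of cortical RNA. Many genes enriched in them are also expressed by neurons, astrocytes or mature oligodendrocytes. In bulk tissue, those larger sources can dominate.

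Would a poor progenitor score matter? If it were pure noise, it would cost one degree of freedom. If it merely duplicated other scores, the diagnosis estimate would barely move. But it could track a disease response in more abundant cells. Then it would absorb some of the signal you want, under the label of composition. The unadjusted comparison would not isolate this, because it removes all six scores together. What does omitting it cost? Probably little, apart from some confounding of genes specific to progenitors.

I am moderately confident that this score is an unreliable abundance measure here, and less sure how much it shifts the gene list. I would lock the primary model with the other five scores and all remaining covariates, and prespecify the six score version as a sensitivity analysis.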